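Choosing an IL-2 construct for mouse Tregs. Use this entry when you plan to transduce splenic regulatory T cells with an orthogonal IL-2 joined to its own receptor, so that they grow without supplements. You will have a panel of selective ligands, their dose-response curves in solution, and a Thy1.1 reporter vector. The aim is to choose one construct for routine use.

Most people would clone the strongest ligand first. Once tethered, however, it can support cells poorly while a weak one sustains them.

1. Cross weak and strong ligands with several linkers, because the best linker depends on the pair and weaker need not win.
2. Withdraw cytokine from unsorted cultures, so untransduced cells provide the comparison.
3. Divide the day-five Thy1.1-positive fraction by the day-one fraction, because one positive phospho-STAT5 reading doesn't establish support.
4. Measure phospho-STAT5 in untransduced cells, since some fusions activate them.
5. Keep the best-enriching construct that leaves neighbors unstimulated.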